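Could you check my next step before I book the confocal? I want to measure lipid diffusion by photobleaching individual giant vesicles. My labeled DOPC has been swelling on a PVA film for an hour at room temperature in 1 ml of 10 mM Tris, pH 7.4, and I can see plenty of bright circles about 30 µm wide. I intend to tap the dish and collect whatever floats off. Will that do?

Those circles appear as water swells the lipid into vesicles, whose form depends on salt. With around 150 mM NaCl, they are crowded, attached hemispheres that tapping frees as clusters, so one uses little lipid and harvests by gentle pipetting. Your buffer is just 10 mM Tris, in which DOPC forms separate, closed spheres. Go ahead and tap gently. Collect the liquid with a cut tip, place it in a dish pretreated with 3 mg/ml beta-casein for five minutes, and choose vesicles without visible defects for bleaching.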